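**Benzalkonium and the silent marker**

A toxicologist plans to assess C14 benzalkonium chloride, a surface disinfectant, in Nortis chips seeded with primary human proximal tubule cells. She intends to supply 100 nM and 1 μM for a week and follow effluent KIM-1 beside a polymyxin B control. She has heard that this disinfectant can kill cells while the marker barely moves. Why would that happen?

A hasty report would call the disinfectant harmless because only polymyxin B raised KIM-1. Yet about 100 nM benzalkonium should be expected to increase death over a week, while ten times as much gives no clear KIM-1 rise.

The cause is unsettled, and those expectations rest on different doses, chips and timing. Benzalkonium may suppress KIM-1 shedding. Alternatively, early cell loss at the higher dose could leave too few cells to release it. Assay interference, or a modest rise buried in noise, is also possible.

She should therefore take both readouts from the same chips at each dose. Endpoint staining with calcein AM, ethidium homodimer-1 and Hoechst 33342 is workable, although it has not been shown to outperform KIM-1 at matched benzalkonium doses. She should count dead cells, compare total nuclei with vehicle to catch detachment, and check exposure by LC–MS/MS of inlet medium and effluent. Spiking KIM-1 into effluent will test assay recovery. Wherever cells die or vanish, she should report injury, however flat the marker remains.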